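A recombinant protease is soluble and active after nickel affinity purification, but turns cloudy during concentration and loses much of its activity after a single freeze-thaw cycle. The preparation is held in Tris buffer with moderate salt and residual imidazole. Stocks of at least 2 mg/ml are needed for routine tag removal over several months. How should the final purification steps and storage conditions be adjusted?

The protease is probably aggregating, so remove the imidazole and add glycerol before concentrating. Promptly desalt or gel-filter into 25 mM HEPES at pH 7.5, 300 mM NaCl and 10% glycerol, keeping the pH a unit from the pI. For TEV or 3C, add 1 mM EDTA to the eluate to capture leached nickel, and maintain 1 mM TCEP. Omit EDTA for metal-dependent enzymes and reductant for disulfide-dependent ones.

Concentrate cold in short spins, mixing between them, and stop at 2 to 3 mg/ml. Spin out aggregates, flash-freeze single-use aliquots and store at −80 °C, assaying one after thawing.

If cloudiness persists, try 500 mM NaCl or 50 mM each of arginine and glutamate. If freezing still costs activity, dialyse into 50% glycerol, which also concentrates the protein, and store at −20 °C.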